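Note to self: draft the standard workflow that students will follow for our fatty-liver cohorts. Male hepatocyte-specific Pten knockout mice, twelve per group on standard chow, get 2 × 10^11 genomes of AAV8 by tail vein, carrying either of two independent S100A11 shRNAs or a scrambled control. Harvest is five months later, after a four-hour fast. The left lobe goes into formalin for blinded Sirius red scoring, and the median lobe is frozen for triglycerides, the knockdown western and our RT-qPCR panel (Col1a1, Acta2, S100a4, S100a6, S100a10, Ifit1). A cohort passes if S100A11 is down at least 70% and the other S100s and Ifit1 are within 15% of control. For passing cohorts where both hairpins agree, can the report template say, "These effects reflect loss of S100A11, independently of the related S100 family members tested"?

Two independent hairpins agreeing against a scrambled control make a shared off-target effect unlikely. AAV genomes could be diluted over five months in a proliferating Pten-null liver, but the harvest western catches serious loss of knockdown. Matched vector doses and flat Ifit1 argue against vector burden or a sustained interferon response, and consistent lobes and fasting keep sampling comparable. I am comfortable attributing the effects to S100A11 depletion.

Independence from the other S100s rests on the 15% window, so what could that window miss? AAV8 acts mainly in hepatocytes, whereas the RNA comes from whole tissue. S100a4 is typically concentrated in macrophages and fibroblastic cells, and S100a6 in biliary and other nonparenchymal cells. A 70% fall within hepatocytes would pass whenever they supply less than about 21% of that transcript, since 0.15 divided by 0.70 is 0.21. Hepatocytes supply most liver RNA, but nothing here shows that they supply that much of these particular messages.

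Would the second hairpin cover that gap? It largely does for accidental silencing of a relative, but a change downstream of S100A11 loss would occur with both. Nor does stable mRNA establish stable protein, particularly for S100A10, whose abundance depends on annexin A2. I have no evidence that a relative mediates the phenotype, but a passing cohort does not exclude it.

The window could also reject a real success. If knockdown reduces fibrosis and inflammation, S100a4 and S100a6 could fall by more than 15% simply because fewer cells express them. I would risk selecting against the strongest effects.

I am confident the independence clause overreaches, so I will drop it and report the other S100s as outcomes instead of pass criteria. The template will read, "Concordant results with two independent shRNAs support attributing these effects to S100A11 depletion," followed by the measured whole-liver S100a4, S100a6 and S100a10 mRNA changes with confidence intervals.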